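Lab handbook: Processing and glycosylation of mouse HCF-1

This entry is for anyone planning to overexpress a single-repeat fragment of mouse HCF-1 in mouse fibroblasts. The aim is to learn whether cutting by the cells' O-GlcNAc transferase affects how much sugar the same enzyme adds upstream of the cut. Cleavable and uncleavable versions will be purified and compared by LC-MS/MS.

1. Build a docking mutant by changing the repeat's enzyme-binding threonines to alanine, keeping the cleavage-site glutamate. With the human fragment overexpressed in human cells, even conservative replacements of that glutamate lower upstream glycosylation, although losing cleavage alone does little.

2. Delete the whole recognition sequence in another construct, so that your answer rests on two ways of preventing the cut.

3. Include wild type and a glutamate-to-glutamine mutant, because the human behavior needs checking with the mouse enzyme.

4. Express all four at matched levels, in replicate, since unequal expression could shift glycosylation. Confirm that the mutants stay intact.

5. Analyze each mutant, the wild-type precursor and its product separately. For one shared upstream peptide, divide each glycoform's signal by the total for all forms, including the unmodified one. This allows for differences in recovery.

6. Examine the docking mutant first. If it also loses sugar, separate lost recruitment from lost cleavage before interpreting anything. Otherwise, keep it as your control, confirm with the deletion, and treat a drop confined to the glutamine mutant as an artifact.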